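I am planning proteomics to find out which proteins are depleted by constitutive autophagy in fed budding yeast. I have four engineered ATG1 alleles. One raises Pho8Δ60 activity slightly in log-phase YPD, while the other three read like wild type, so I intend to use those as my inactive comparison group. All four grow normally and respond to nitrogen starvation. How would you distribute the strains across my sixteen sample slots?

Establish the groups first, because your three controls may be active. Dividing cells dilute activated Pho8Δ60 enough to conceal real autophagy, despite normal growth and good starvation responses. Active controls would blur your proteomic contrast.

Expose triplicate log-phase cultures, including wild type, to 200 mM hydroxyurea to block division. Compare protein-normalized activity at hours zero, four and eight. Reclassify any allele that accumulates signal, provided wild type stays flat and phospho-Sch9 shows TORC1 is still working. The precedent is only one Atg13 allele, so confirm Atg17 dependence. Then allocate your slots, using wild type as the main reference.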